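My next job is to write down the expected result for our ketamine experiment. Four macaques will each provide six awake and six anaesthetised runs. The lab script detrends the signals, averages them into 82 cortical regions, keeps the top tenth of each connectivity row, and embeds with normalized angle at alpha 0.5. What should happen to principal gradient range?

I have to predict what the script will see, and it throws away nine tenths of its input. When a summary keeps only the largest values, changes among the smaller ones can pass unrecorded.

Ours retains about eight connections per region, then pulls the similarities closer together. I expect contraction, which these settings can detect under ketamine, although they can miss it under sevoflurane or light propofol, probably for want of contrast. An unexpected null from this script alone would therefore not show that ketamine spares the gradient.

From the sparse evidence, cosine or 50–90% density detects contraction across more anaesthetic conditions, and retuning alpha changes little.

I will therefore put an analysis plan beside my prediction. Cosine at 10% and alpha 0.5 will be primary, followed by normalized angle at 10%, 50% and 90%. Any fragmented graph will mean raising density for every run. I will report each setting's standardized effect, expecting a shared direction even if significance varies.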